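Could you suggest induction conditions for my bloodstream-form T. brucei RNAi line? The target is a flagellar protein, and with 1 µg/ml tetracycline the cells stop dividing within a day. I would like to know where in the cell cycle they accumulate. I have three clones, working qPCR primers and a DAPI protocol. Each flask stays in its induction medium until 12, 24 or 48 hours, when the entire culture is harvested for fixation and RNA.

Keep using 1 µg/ml tetracycline.

The dose becomes a concern when you remove the inducer and ask whether cells recover. Drug carried through the wash could then sustain RNAi and make a temporary arrest look permanent. For that purpose you would titrate doxycycline, starting around 300 pg/ml, to the lowest fully arresting dose. Your flasks remain induced until you harvest them whole, so carryover has nothing to distort. You need strong, sustained knockdown, which the routine dose provides.

Here is how I would run it.

1. Grow all three clones in medium with tetracycline-free serum and their selection drugs. This prevents unintended induction from the serum.
2. Split each clone into induced and uninduced flasks for every harvest. Seed thinly enough that the controls stay in exponential growth, because crowding changes the cell cycle profile too. Scale up the volume if you need more cells.
3. Add tetracycline to the induced flasks and the same volume of solvent to their partners.
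4. At 12, 24 and 48 hours, count each pair, then divide the cells between fixation and RNA extraction.
5. Measure the target transcript against a stable reference, comparing each induced sample with its own control.
6. Stain with DAPI, code the slides, and score nuclei and kinetoplasts in a few hundred cells per sample. Record abnormal configurations separately.
7. Plot the proportions over time for each clone, and repeat the induction on another day.

Give most weight to the earliest harvest at which the transcript has fallen and the distribution has shifted. By 48 hours, you may be seeing secondary consequences of failed division. If the clones agree, you can report the stage at which cells accumulate during continuous depletion. Finding a minimum inducer dose would add work without strengthening that conclusion.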